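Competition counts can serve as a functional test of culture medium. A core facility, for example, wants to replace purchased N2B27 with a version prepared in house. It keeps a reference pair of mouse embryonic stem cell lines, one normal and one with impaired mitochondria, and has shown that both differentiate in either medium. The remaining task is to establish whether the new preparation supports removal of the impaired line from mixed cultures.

Compare the media in lightly seeded wells. A heavy inoculum seems the more demanding test, yet it can suppress competition in both preparations and make them look equivalent. Scarcity favours the impaired cells, which rely on a starvation response driven by ATF4. They are eliminated when extracellular proline represses this response, and a large population probably drains the proline too soon.

Begin by confirming that each recipe supplies about 0.2 mM L-proline, because medium lacking it can support differentiation while preventing elimination. Plate equal mixtures and single-line controls at 10,000, 20,000 and 40,000 total cells/cm². Feed identical volumes of fresh medium daily and count after three and four days.

For the impaired line, let C be final divided by seeded cells in the mixture, and M the same ratio alone. Elimination is 1 − C/M. Judge the new medium at the density where the purchased one gives the largest value with thriving controls.

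Protection by crowding rests on limited evidence, and not every laboratory sees it. Use the three densities to check it with your reference pair before fixing the procedure.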